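ATP alone rapidly releases the kinase aPKC from a complex with its substrate isolated on beads, leaving its regulators apparently little to do. The speed is probably created by isolation, which removes a bound ADP molecule whose slow departure normally limits release. More generally, a procedure that delivers the desired object may deliver it incomplete.

Consider a worked case from cell culture.

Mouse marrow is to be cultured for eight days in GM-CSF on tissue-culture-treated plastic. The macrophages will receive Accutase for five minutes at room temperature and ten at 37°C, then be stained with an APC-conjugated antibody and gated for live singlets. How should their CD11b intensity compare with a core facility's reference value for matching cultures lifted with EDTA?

Only one of these samples passes through a digestion, and digestion seldom confines itself to its intended target. Accessible components may go while the whole remains sound. The live macrophage stands where the captured kinase stood, with CD11b in place of ADP, although here the probable mechanism is proteolysis. Expect a partial fall in staining, easily mistaken for lower expression. Its size must be measured with the antibody in use.

Warm Accutase thus alters the marker, whereas ten minutes entirely at room temperature leaves it comparable to EDTA. There is no reloading step for CD11b, so change the harvest. Time ten minutes on the bench, pipette the released cells into cold medium containing 10% serum, gently scrape the remainder into cold PBS, and pool both portions for staining.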